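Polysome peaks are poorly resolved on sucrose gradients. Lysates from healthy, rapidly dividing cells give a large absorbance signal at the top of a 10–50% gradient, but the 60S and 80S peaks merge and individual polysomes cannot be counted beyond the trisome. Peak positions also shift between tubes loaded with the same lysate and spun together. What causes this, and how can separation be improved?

The likeliest cause is inconsistent or disturbed gradients, because identical lysate spun in the same run should give identical peak positions. Overloading may add to the merging. The large signal at the top is normal and comes from soluble material and detergent.

1. Make gradients reproducibly with a gradient maker, or layer equal volumes of 50, 40, 30, 20 and 10% sucrose and let them diffuse overnight at 4°C. Match fill heights, load gently and use slow deceleration.
2. Load less, starting with 3 to 5 A260 units in 200 to 300 µl per SW41 tube, after clearing at 16,000 g for ten minutes.
3. Match lysis and gradient buffers, typically 20 mM Tris pH 7.5, 100 mM KCl, 5 mM magnesium chloride and 100 µg/ml cycloheximide.
4. Spin at about 36,000 rpm for two hours at 4°C in an SW41, then fractionate promptly at 0.5 to 1 ml/min with bubble-free lines.

To locate the fault, fractionate two unspun gradients made with a UV-absorbing tracer in the heavy sucrose. Mismatched slopes suggest pouring, while spikes or surges suggest the fractionator. If positions become reproducible but 60S and 80S still merge, spin longer or use 10 to 35% sucrose, accepting that heavy polysomes may pellet.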